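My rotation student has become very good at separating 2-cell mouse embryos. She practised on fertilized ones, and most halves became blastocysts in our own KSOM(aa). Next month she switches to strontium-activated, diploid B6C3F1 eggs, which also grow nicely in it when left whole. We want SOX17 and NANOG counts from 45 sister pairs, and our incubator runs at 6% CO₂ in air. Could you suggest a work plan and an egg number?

What stands out is that she has never grown an embryo that was both activated and split. That combination can largely fail in KSOM(aa) despite success with each treatment separately, so neither of your rates can set the egg number. The evidence is from a single laboratory, but its strain, homemade medium and oxygen level match yours.

Buy SAGE 1-Step and a second single-step human IVF medium, such as CSC. Have her distribute about 25 split parthenotes to each, drawing on the same activations, with her two familiar embryo types as controls. She should split within five hours of division and leave each cell in 75 µL, in an oil-free round-bottomed well, for 72 hours at 37°C.

Choose by q, the proportion of surviving pairs in which both sisters become blastocysts. Good controls and good survival on splitting day cannot substitute for it. Then collect 45/(a × s × q × r) eggs, where a is the diploid 2-cell fraction, s is pair survival and r is pair recovery through imaging, taking q at its lower confidence bound.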